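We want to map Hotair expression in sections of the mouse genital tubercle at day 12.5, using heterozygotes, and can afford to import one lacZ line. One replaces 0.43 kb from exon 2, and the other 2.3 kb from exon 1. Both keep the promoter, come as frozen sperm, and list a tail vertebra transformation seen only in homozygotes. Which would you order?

People often fear that a knockout will distort the anatomy being mapped, but the listed defect is recessive and you'll be using heterozygotes. The choice really turns on how much native sequence remains around the reporter. A bigger deletion gives more confidence that the gene's function is gone, but also more opportunity to remove something required for making or processing the transcript. A shared phenotype shows only that both edits disrupt the gene.

These two alleles do behave differently. The exon 2 replacement stains the genital tubercle and tail bud in agreement with the RNA. The exon 1 replacement fails to report, promoter notwithstanding. Elements in the first exon or intron may account for this, though that hasn't been tested. Choosing the cleaner knockout would spend your budget on blank sections from a tissue that expresses the gene.

Order the exon 2 line, and have the repository confirm the breakpoints, since a single publication can describe several alleles. Before sectioning in bulk, stain about five heterozygotes for up to 24 hours with wild-type littermates and a proven lacZ line, and compare them with in situ hybridization at the same stage.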